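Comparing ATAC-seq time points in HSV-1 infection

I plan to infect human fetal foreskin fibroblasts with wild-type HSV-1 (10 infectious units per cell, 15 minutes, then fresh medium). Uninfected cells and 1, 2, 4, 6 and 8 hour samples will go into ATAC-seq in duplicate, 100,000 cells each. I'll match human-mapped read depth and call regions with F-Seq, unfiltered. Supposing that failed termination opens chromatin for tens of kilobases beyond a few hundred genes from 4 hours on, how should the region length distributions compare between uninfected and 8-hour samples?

Your comparison depends on whether long accessible stretches survive sequencing and region calling, and whether anything else could produce them.

Dying cells are one possible source, because their exposed DNA is readily tagmented. To imitate your effect, though, they would have to contribute many reads concentrated over particular long stretches. They mostly add diffuse background, and fibroblasts should remain largely intact eight hours into wild-type HSV-1 infection, even at this multiplicity. I wouldn't expect them to drive the result, and long regions starting at gene ends and extending in the direction of transcription would be hard to explain that way.

Viral DNA will take a substantial share of reads by eight hours, since replicating genomes are abundant and accessible. Matching human-mapped depth deals with that imbalance. It would only defeat the comparison if the remaining coverage were too thin to distinguish broad domains from background, so allow extra sequencing for the late samples.

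F-Seq may also split a moderately open domain into several calls, and unfiltered output will contain many short, weak regions. That will make individual calls understate the true domain lengths. However, its smoothing should still join well-covered stretches into calls of several kilobases or more, well beyond ordinary promoter and enhancer peaks.

You should therefore see a clearly heavier long tail at eight hours. Both samples will be dominated by short regions, typically hundreds of bases, but the infected sample should have an excess running from several kilobases up to tens of kilobases, which will be rare in uninfected cells. The median may barely move, because a few hundred loci contribute little among tens of thousands of calls or more. Plot the number of regions exceeding each length on log axes, or the total bases in regions over about 5 kb, and expect the excess to emerge around four hours.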